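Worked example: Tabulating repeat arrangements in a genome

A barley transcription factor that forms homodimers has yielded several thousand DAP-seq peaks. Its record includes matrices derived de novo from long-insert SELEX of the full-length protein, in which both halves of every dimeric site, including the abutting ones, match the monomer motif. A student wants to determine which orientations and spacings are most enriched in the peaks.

Counting consensus pairs is appropriate here. That approach fails when tight packing makes one half-site prefer different bases, in which case whole-site motifs must be learned and the altered half tested. This protein's independently learned halves retain the monomer pattern even when they touch, so the search should recognize them.

Locate monomer matches on both strands and tally direct, inverted and everted pairs at each gap. Divide each tally by its expected count in a background that preserves monomer abundance, and report the enriched arrangements in rank order.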